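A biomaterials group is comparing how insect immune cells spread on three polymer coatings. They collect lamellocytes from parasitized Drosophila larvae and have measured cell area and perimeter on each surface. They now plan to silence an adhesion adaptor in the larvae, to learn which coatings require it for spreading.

A hasty result could declare the adaptor unnecessary on every coating when it had never been removed.

RNAi reduces synthesis, leaving existing protein to decay. In a simple model, the fraction remaining is r + (1 − r) × exp(−kt), where r is the fraction of synthesis that persists, k is the loss rate and t is the time under RNAi. Lamellocytes form within about two days, so a driver that starts during differentiation limits t. A weak driver may also leave r high.

It follows that Tep4-Gal4 is the better choice. It is already on in progenitors and is stronger than atilla-Gal4 in lamellocytes themselves. That ranking rests on reporter brightness, and the benefit of starting early is inferred. Stain for the adaptor, therefore, looking for loss in lamellocytes and retention in plasmatocytes beside them.

Before testing polymers, spread cells for one hour on glass coated with 0.5 mg/ml concanavalin A. Confirm that Cdc42, Rac2 or frl RNAi lowers circularity, 4π × area / perimeter², relative to luciferase RNAi. WAVE or Arp2/3 knockdown would leave these outlines normal.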